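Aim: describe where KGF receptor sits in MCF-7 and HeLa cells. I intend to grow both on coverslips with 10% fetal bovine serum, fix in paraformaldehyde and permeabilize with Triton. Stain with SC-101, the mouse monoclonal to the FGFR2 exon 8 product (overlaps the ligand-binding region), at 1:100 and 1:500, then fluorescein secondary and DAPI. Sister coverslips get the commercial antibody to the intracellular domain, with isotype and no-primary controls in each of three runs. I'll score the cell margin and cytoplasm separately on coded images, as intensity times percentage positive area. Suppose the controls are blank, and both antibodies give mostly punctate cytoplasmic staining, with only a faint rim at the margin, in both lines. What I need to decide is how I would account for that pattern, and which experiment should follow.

My first worry is that bound KGF could hide the SC-101 epitope, leaving surface receptors unseen. That would require most of them to be occupied. Roughly, half occupancy takes a few nanograms of KGF per millilitre, whereas 10% serum probably supplies tens of picograms, and these epithelial lines make little themselves. I would expect about 1% occupancy. The intracellular-domain antibody, which ligand cannot block, also shows a faint rim, so I can dismiss masking.

The same arithmetic makes me wary of blaming serum KGF for the puncta. If occupied receptors enter at roughly 10% per minute, that removes only 0.1% of the surface pool per minute, against perhaps 1% for constitutive uptake.

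Could Triton have stripped the surface? Crosslinked transmembrane proteins largely survive, although a thinly spread surface pool looks dimmer than the same amount packed into vesicles.

I would therefore read the pattern as a real intracellular pool, probably receptor in routine endosomal and biosynthetic traffic, with a modest surface pool. Next I would compare serum-fed cells, cells starved overnight, and starved cells given about 50 ng/mL KGF for 10–30 minutes. I would co-stain for EEA1, LAMP1 and a Golgi marker, and stain unpermeabilized sisters with SC-101, relying on the intracellular antibody after adding KGF. I expect the puncta to persist through starvation and KGF to deplete the rim.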